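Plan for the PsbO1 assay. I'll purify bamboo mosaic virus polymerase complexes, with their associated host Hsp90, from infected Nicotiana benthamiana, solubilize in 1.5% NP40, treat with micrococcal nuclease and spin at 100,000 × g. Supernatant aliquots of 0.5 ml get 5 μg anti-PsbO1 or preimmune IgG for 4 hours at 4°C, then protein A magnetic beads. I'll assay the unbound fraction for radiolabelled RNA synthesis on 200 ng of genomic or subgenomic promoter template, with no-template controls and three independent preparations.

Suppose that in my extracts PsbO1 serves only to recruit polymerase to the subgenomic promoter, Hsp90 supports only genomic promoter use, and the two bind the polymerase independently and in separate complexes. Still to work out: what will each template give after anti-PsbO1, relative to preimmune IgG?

Anti-PsbO1 should remove the complexes that use the subgenomic promoter and leave those that use the genomic promoter. Genomic activity could fall too if Hsp90 came down with PsbO1, which would blur their roles. That requires a physical link, however, and here they occupy separate complexes. Detergent, nuclease and the high-speed spin also make bridging through membranes or RNA unlikely, while preimmune IgG accounts for nonspecific losses on the beads.

The selective result therefore holds. Relative to preimmune IgG, subgenomic synthesis will drop in line with how completely PsbO1 is depleted, and genomic synthesis will stay about the same, with no-template reactions near background.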